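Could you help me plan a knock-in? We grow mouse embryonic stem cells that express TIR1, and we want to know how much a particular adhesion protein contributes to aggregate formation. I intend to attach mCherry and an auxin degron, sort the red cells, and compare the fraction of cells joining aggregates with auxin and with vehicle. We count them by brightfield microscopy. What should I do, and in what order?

Drop the mCherry before you order the donor. It could partly disable the protein, and if aggregation needs high activity, your vehicle wells would already behave like a knockdown. Auxin could then remove all the protein and change nothing. Your brightfield readout does not need a fluorescent target.

1. Fuse only a linker, a minimal degron and HA to the protein.

2. Enrich edited cells with a separately expressed drug marker, or sort on transient fluorescent Cas9. Grow single clones and genotype them to confirm that both alleles are tagged.

3. Run an auxin time course and immunoblot for HA. Choose a pretreatment that clears the protein.

4. Test the untagged TIR1 parent and the tagged line together, each with vehicle and with auxin, in at least three biological replicates. Use the exact plates and medium planned for the experiment, and score the fraction of all cells that aggregate. A response in another assay, such as growth, cannot validate the line for this one.

5. Call the untreated parent's value P, the tagged vehicle value V and the tagged auxin value I. Calculate the tagging cost, 1 − V/P, and the depletion effect, 1 − I/V. You want a cost near zero and no auxin effect on the parent.

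6. If V is well below P and I is close to V, do not call the protein dispensable. Move the tag, shrink it further if you can, or use an independent perturbation.

The evidence for blaming tag size is thin, and even an HA degron can do harm, which is why step 4 stays in. Many fluorescent fusions work well. If you later need to watch the protein live, an mCherry line that passes the same parental comparison is fine to use.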